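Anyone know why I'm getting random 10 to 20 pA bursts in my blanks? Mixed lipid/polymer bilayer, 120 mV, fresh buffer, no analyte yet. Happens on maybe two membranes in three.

Most likely they're transient defects in the blend, encouraged by leftover solvent or a poor oil seal. Remake the mixture, dry off any chloroform thoroughly, pretreat a clean aperture with fresh oil solution, and wait ten minutes after spreading. If the bursts persist, reduce the polymer fraction or work at 80 to 100 mV.

To check, run pure lipid in the same chamber. If that bursts too, suspect detergent or pore carryover, especially with repeatable step sizes, and clean the chamber thoroughly and replace the film. Bursts that continue at 0 mV suggest pickup or vibration, so check the grounding and cage.

Meanwhile, screen each membrane for five to ten minutes and reject any that burst, since these could pass for analyte events.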